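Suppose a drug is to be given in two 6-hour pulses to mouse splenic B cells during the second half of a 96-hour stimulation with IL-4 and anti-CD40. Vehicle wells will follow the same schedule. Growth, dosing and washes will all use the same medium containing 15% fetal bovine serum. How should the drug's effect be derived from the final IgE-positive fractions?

Each fraction reflects the stimuli, the medium, the handling and any drug action. Subtracting vehicle isolates the drug when the first three match.

Medium becomes a concern when pulses are serum-free: these cells then lose glucocorticoid activity, and IgE switching falls with little change in IgG1. Here, every pulse and wash contains 15% serum, so that support is continuous and no replacement steroid is needed. Stimuli and handling also match.

It follows that the ordinary comparison holds. Calculate the effect as the IgE-positive fraction with drug minus the fraction with vehicle.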